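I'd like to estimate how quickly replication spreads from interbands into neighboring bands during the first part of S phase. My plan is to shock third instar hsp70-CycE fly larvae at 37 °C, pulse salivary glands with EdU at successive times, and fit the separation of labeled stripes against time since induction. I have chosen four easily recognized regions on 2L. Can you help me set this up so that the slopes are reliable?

Your slopes require a shared starting time, so lower the shock to 35 °C for 30 minutes. At 37 °C, onset is delayed and widely spread, perhaps from variable recovery after transcription stops, making elapsed time a poor measure of progress. Select animals approaching pupation to minimize ongoing endocycles. Collect initiation samples 70–90 minutes after heating, and finish the series within three hours. Even then, starts differ by roughly 20 minutes, so include that uncertainty in your fit. The window is approximate, so verify it by scoring early patterns in your stock.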